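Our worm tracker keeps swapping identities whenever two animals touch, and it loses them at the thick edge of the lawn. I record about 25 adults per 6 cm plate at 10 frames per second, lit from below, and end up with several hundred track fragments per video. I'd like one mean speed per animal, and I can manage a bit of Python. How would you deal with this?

I'd record one worm per small plate or well, filming several at once, since that's the simplest way to get a trustworthy speed per animal. Five minutes each is a reasonable start. For the edge, use a thin, evenly spread lawn grown overnight, add a diffuser under the plate, and subtract a median background before thresholding.

For your existing videos, I wouldn't stitch fragments, because swaps go unnoticed. In pandas, drop frames where blob area exceeds about 1.5 times a single worm's, split tracks there, and discard fragments under five seconds. Calculate speed over half-second steps to reduce jitter, then take a duration-weighted mean per plate and treat plates as your replicates. Worms slow at the lawn edge, so losing them there inflates speed. Exclude the same border zone in every video.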